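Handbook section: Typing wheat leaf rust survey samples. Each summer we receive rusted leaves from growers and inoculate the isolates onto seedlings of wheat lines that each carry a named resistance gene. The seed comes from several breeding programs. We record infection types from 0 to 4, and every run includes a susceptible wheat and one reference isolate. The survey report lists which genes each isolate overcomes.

An infection type arises from the isolate, the resistance gene and the rest of the plant's genome. Some backgrounds weaken a gene's response so much that avirulent isolates look virulent. The effect can differ among isolates, so the reference may read correctly while survey samples mislead.

1. Use homozygous, single-gene lines in one susceptible background that expresses resistance strongly. Verify the seed, because lots with the same name can carry different genes.
2. Put every isolate on the parent lacking the genes, and repeat unless it develops full disease. Poor inoculum or a restrictive host can imitate avirulence.
3. Calibrate each line with several known avirulent isolates and a virulent one, and set that gene's cutoff from them. A single avirulent control may happen to be one that a weak line still stops.
4. Score about eight seedlings at an early and a final reading, and inspect the spread. Restriction that later fails, or an unexpected mixture of reactions, suggests weak expression. Reading early is no cure, because weak lines may already look susceptible.
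5. Call virulence only when disease on a validated line approaches that on the parent. Clear results on such lines need no second background.
6. Above all, retest high scores from weak or unvalidated lines with the same gene in a strong background. This separates the gene's failure from the line's. Clear resistance there, with full disease on the parent, indicates avirulence.
7. Report those isolates as undetermined until then. Their scores justify neither announcing a breakdown nor assuming that the gene holds.

These precautions draw on limited evidence from canola blackleg, where the mechanism is unknown. Check their importance in wheat by running your reference isolates on two backgrounds sharing a gene. Seedling reactions do not establish field performance.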